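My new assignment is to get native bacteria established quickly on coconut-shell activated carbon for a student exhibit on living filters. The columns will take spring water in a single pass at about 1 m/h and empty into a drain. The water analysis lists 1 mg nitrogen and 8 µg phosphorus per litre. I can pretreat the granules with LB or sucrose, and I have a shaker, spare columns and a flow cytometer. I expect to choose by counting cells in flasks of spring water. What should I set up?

The flasks would answer a question about flasks. With coal-based carbon and groundwater, LB can win easily in a closed batch, where sucrose growth is short of minerals, while sucrose gives several times more early biofilm under once-through flow. That is reason enough to distrust a flask ranking here. My carbon, poorer water and slower flow are outside what has been tested, so I need to find the winner in columns at 1 m/h.

First, I'll plan replicate columns for four treatments: unloaded carbon, LB, sucrose, and sucrose with trace nitrogen and phosphorus added to the feed. The unloaded columns will tell me whether pretreatment is worth the trouble at all.

Second, I'll wash and dry the granules. For sucrose, I'll use a sterile 5.9 g/L solution at 4 mL per gram and shake for 24 hours at room temperature and 150 rpm. The LB granules will get the same handling in sterile LB. I'll work out uptake by multiplying the fall in dissolved organic carbon concentration by the volume and dividing by the dry mass.

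Third, I'll shake every batch in sterile purified water for 24 hours, pack equal beds and start the spring water at the exhibit's flow.

Fourth, I'll sample the effluent and the top of each bed on days four and eight. For the granules, that means sonicating 1 g wet in 10 mL water for 30 seconds, staining with SYBR Green I and counting on the cytometer. I'll compare attached cells per dry gram and use the effluent counts to follow shedding.

Any head start may be brief, so I'll time the final columns to reach their best sampling day as the exhibit opens. If sucrose wins unaided, I'll use it as it is. If it wins only with nitrogen and phosphorus, I'll dose the feed. If it loses both ways, I'll build the exhibit with LB.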